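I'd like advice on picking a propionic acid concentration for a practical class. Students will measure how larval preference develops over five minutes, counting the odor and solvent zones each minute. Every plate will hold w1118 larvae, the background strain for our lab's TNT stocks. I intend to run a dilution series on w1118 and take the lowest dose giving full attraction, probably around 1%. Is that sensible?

A hasty dose choice from w1118 could make weak attraction look like neuronal silencing in a TNT experiment, because backcrossed controls can respond poorly where that strain responds fully. Your class uses only w1118, however, so there are no transgenic controls to behave differently. Its own curve is the right guide.

Run your dilution series on replicate plates, with larvae of the age the students will use. Divide the difference between odor and solvent counts by their sum, plot that against concentration, and give the class the lowest dose that reaches maximal attraction.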